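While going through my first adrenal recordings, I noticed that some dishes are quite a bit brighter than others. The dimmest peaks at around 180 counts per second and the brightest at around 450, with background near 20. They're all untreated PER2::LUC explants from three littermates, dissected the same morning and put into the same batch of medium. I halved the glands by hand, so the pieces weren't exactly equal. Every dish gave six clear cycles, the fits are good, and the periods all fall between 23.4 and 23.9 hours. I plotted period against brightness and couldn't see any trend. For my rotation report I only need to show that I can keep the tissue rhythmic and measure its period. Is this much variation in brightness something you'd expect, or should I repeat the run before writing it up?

That much variation is expected, and I'd write it up without repeating the run. A 2.5-fold range in brightness is unremarkable for hand-cut explants. The pieces differ in size, in their proportions of cortex and medulla, and in how they sit relative to the detector, all of which affect how much light you collect.

Period depends on the timing of the peaks, so brightness matters little once the signal is comfortably above background. Even your dimmest dish peaks at about nine times background. Six clear cycles in every dish, good fits and periods within half an hour of each other show just what your report needs.

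I'd present it this way:

1. Show a representative raw trace and the detrended traces from all dishes. If brightness makes the overlay hard to read, scale each to its own maximum within the analysed window and say so in the legend.

2. Plot each explant's period as a point, coloured by mouse. Average the pieces from each animal, then give the mean and SD of those three values, because pieces from one mouse aren't independent biological replicates. State the numbers of both mice and explants.

3. Describe the medium, luciferin concentration, recording temperature, detrending and fitting method. Give the time window too. It is usual to omit the first 12 to 24 hours, when the tissue is still responding to dissection.

4. Mention the brightness in one sentence, such as: "Peak luminescence ranged from approximately 180 to 450 counts per second, probably reflecting differences in explant size, with no apparent relationship to period." Your existing plot would make a good supplementary panel.

If you later want to compare amplitude between treatments, cut the pieces as evenly as you can and express amplitude relative to each dish's mean signal after subtracting background. For this report you already have what you need, and it's a very good first recording.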